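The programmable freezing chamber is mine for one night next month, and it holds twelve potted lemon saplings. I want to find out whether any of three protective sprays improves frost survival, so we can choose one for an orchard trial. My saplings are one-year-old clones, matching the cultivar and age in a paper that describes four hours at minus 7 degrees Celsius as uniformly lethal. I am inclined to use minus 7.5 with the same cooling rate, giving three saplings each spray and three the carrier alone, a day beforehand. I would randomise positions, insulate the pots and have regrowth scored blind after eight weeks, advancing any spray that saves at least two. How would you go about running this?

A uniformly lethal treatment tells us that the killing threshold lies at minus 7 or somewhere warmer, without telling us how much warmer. Even that applies only to the plants actually frozen, and we have not checked how many there were. The claim could rest on one sapling. Six deaths out of six would still be compatible with nearly 40 percent survival, before allowing for a different chamber or better acclimated plants. Going half a degree colder cannot close that uncertainty.

What would happen if half our saplings could survive unaided? Each worthless spray would have an even chance of keeping two out of three alive, and we would advance at least one almost 90 percent of the time. Three carrier plants would estimate the background too loosely to sort this out. We need a larger control group, and its places must come from the number of sprays.

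We should give the night to one spray, with six treated saplings and six carrier controls, randomised, insulated and scored blind as planned. We then judge it by the difference between groups, reporting a small gap as unresolved. I am sure the baseline needs measuring, though I cannot predict how many controls will live.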